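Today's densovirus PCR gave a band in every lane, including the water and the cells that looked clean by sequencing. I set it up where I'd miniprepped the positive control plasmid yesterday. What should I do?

That's almost certainly plasmid carryover from yesterday's miniprep. With a band in the water, the run can't be interpreted, so it says nothing about your cells either way. Just check that the band matches the positive control, since a fuzzy one below 100 bp would suggest primer dimer.

Discard the water, working primers and master mix you opened. Wipe the bench, racks and pipette exteriors with fresh 10% household bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA.

Set up somewhere that hasn't seen the plasmid or PCR products, with fresh reagents, filter tips, a clean coat and borrowed pipettes. Run three or four water controls first. If they're blank, repeat the samples, adding the positive control last and elsewhere, diluted to about a thousand copies. Re-extract any DNA you opened at the miniprep bench, including an extraction blank.

If the water still gives a band, replace the primer stocks or use primers targeting a viral region outside the cloned insert. If only the cells stay positive, those same primers will distinguish real viral DNA from plasmid, while a vector backbone PCR can confirm carryover. From now on, keep single-use reagent aliquots in a separate box from the plasmid.

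If your sequencing was of small RNAs, record the cells as undetermined until you have a valid run. Mosquito cells can carry densovirus without making detectable small RNAs from it, so a confirmed positive PCR overrides a library with no viral reads.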